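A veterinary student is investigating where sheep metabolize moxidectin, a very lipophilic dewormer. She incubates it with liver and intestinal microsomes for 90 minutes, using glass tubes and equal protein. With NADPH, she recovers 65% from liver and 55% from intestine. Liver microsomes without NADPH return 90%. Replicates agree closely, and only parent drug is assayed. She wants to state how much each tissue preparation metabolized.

**Question 1. For which tissue can she calculate NADPH-dependent depletion?**

She can do so only for liver, which has its own control. Subtract recovery with NADPH from recovery without it, both as percentages of starting drug. This gives 90 − 65, or 25%.

**Question 2. May she quote 35% for intestine if she calls it tentative?**

No. That figure assumes the liver background applies to intestine. Losses unrelated to metabolism can vary between preparations by several tens of points despite identical glassware and protein levels, enough to explain all 35. How often this happens is poorly established, so no standard adjustment exists. She should write that 55% was recovered and intestinal metabolism remains undetermined.

**Question 3. What would supply the missing answer?**

She should incubate intestinal microsomes with and without NADPH, include a microsome-free blank and time-zero samples, and extract them identically. She then repeats the subtraction using intestinal values alone. A difference within replicate variation is unresolved. If background rivals the difference, she should quantify metabolites with authentic standards, which gives a minimum conversion.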